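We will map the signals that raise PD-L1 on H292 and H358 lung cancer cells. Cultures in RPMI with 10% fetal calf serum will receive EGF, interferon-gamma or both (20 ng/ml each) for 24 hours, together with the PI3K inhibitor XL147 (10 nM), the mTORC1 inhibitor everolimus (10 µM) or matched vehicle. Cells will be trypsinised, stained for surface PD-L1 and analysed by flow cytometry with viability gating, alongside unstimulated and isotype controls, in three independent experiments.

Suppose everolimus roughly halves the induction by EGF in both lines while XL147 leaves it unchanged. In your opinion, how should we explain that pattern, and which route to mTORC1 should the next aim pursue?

The likeliest explanation is that XL147 never inhibited PI3K, so this pattern should not send the next aim towards a PI3K-independent route to mTORC1.

XL147 needs roughly 40 nM to half-inhibit purified PI3Kα, and generally micromolar concentrations in cells, where it competes with millimolar ATP and is partly bound by serum proteins. At 10 nM it is probably a hundredfold or more too dilute. Unchanged PD-L1 is therefore expected whether or not PI3K is involved. Everolimus, by contrast, is present at roughly a thousand times the concentration needed to inhibit mTORC1. Its effect is consistent with an mTORC1 contribution, but should be confirmed at 10–100 nM.

First titrate XL147 over about 1–20 µM in the same medium, measuring phospho-AKT and phospho-S6 soon after EGF addition and at 24 hours. If effective PI3K blockade reduces PD-L1 induction, pursue the conventional PI3K–AKT–mTORC1 route. Only if phospho-AKT is suppressed while phospho-S6 and PD-L1 induction persist would ERK–RSK signalling to TSC2 become the better candidate.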